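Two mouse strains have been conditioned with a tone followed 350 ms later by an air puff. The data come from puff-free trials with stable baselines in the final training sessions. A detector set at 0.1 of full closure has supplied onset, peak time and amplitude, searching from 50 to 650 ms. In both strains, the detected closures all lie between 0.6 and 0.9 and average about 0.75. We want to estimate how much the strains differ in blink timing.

Begin with how a detection arises. It is either a learned blink or a small, incidental lid movement that happens to clear the threshold. Let learned blinks have mean latency T, let incidental movements have mean latency R, and let f be the incidental fraction. The observed mean is then

M = (1 − f)T + fR = T + f(R − T).

Movements spread evenly across this window would put R near 350 ms. For strains A and B, subtraction gives

M_A − M_B = (T_A − T_B) + f_A(R − T_A) − f_B(R − T_B).

The first term is what we want. The other two cause trouble when one strain learns weakly, because incidental movements then supply more of its detections. That circumstance calls for trial amplitude in the timing model.

Here, however, the smallest detection is 0.6, six times the threshold. Small incidental movements are absent from both sets of detections, so both fractions are effectively zero and

M_A − M_B = T_A − T_B.

The strains also share the same response size, leaving no amplitude imbalance to adjust. The ordinary comparison therefore answers the question, and it proceeds as follows.

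1. Keep all the detected responses at the existing threshold.
2. Account for repeated trials within sessions and animals by fitting `latency ~ strain + factor(session) + (1|mouse) + (1|mouse:session)`, first to onset and then to peak time.
3. Read each strain coefficient as the timing difference in milliseconds, and give its confidence interval.
4. Divide each mouse's latency standard deviation by its mean, and compare these coefficients of variation between strains. With no incidental component inflating them, they describe the consistency of the learned blink.
5. Report response frequency and amplitude as separate outcomes.

A clear latency difference from this analysis can be read as a difference in when the strains perform the learned movement.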